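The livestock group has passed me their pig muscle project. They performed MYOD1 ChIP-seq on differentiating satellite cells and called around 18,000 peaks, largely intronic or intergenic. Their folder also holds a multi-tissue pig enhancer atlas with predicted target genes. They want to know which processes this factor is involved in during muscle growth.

I doubt that atlas covers most of these sites. It should help where an enhancer skips its neighbor, which a distance rule would get wrong, but a simple intersection would silently delete every unmatched peak and weaken the enrichment. So unmatched peaks must stay, under the gene whose start is closest.

That makes three cases. Anything within 5 kb of a start site gets that nearby gene. Distal peaks in atlas enhancers get all targets backed by direct contact or correlated activity, pooled over tissues. Everything else goes by distance. I won't inflate enhancers to 1 kb to catch more overlaps, since that is likelier to do harm. My test must also correct for how much sequence each gene receives.

This strategy rests on human evidence, and I can't assume it transfers to pigs. If I can find peaks for several pig factors, I'll compare it with distance alone on identical peak sets, scoring F1 for each factor's GO processes against unrelated terms of similar size. Until then, I'll call any improvement unconfirmed.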